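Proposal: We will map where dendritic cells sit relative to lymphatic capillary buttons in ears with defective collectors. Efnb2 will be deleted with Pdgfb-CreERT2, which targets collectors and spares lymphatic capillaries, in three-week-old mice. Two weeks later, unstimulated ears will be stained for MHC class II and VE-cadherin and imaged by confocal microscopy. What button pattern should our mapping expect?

Review: The vessels to be mapped keep their gene, but discharge into vessels that lose it. In a connected drainage system, injury can reach beyond its target, because each section relies on the next to carry fluid away. If you treat these capillaries as intact, you may credit a shift in dendritic cell position to the cells' behaviour when the landmarks themselves have changed.

Expect irregular, disrupted VE-cadherin patterns. Under this protocol, untargeted capillaries develop disorganized buttons by two weeks, even in resting skin. Impaired flow is the likely but untested explanation, and conversion to orderly zippers has not been shown.

Please add tamoxifen-treated, Cre-negative littermates as the baseline, and a reporter to confirm that mutant capillaries are unrecombined. Measure button length, spacing and orientation in each mouse before interpreting any distance between a cell and a button.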